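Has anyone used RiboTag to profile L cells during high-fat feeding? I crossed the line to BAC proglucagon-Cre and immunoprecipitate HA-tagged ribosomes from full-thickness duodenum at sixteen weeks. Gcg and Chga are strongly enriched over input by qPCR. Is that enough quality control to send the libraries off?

Stain sixteen-week sections for HA, GLP-1, vimentin and α-smooth muscle actin first, and treat the lamina propria as seriously as the epithelium. Your driver also switches on floxed alleles in villus mesenchymal cells that contain no proglucagon. They emerge after birth, and their tagged ribosomes will enter your pull-down. Gcg enrichment would look convincing regardless.

Survey plenty of villi on both diets, since the labelling comes in patches. You are looking for HA-positive, hormone-negative spindles or strands in the cores. Keep both mesenchymal antibodies, as each catches only some of them, and use confocal position and shape too, because a few real L cells express vimentin. Neuronal or leukocyte markers won't tell you what they are.

Per mouse, specificity is HA-positive GLP-1 cells divided by HA-positive cells in both layers. The stromal share is poorly quantified, so you need your own number. If cores are tagged, strip off the epithelium and immunoprecipitate from that. Remember these cells if you later knock out a hit, as they can apparently produce phenotypes themselves.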